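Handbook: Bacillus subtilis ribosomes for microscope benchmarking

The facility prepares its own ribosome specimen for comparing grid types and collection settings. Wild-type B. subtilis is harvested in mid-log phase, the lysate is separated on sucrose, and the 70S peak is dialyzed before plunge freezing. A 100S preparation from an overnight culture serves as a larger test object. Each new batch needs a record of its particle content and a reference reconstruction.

Most people would label the 70S tube "monomers," autopick it, and dismiss touching ribosomes as crowding. That could miss a large population of real dimers. B. subtilis has long-form hibernation promoting factor (HPF), a protein that is itself dimeric. A ribosome can carry it through the gradient and probably use the spare binding domain to catch a vacant ribosome afterward. The first two steps matter most.

1. Screen both preparations after dialysis, expecting singles and pairs in each. Peak position does not guarantee what reaches the ice.
2. If the benchmark must be dimer-free, prepare it from a strain without HPF or without its C-terminal dimerization domain. Harvesting wild-type cells early is no guarantee.
3. Mark dimers (D) and monomers (M) by hand in several micrographs per preparation, and record 2D/(2D+M). This is the share of ribosomes paired on the grid, which may differ from that in cells.
4. Compare automated picks with those marks. A dimer has little mass at its middle, so picks drift off center, and classification may leave monomers in the set. Switch to manual picking if that happens.
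5. Require a recurring 30S–30S interface, because accidental neighbors touch at arbitrary places. Allow the partners to rotate by tens of degrees.
6. Classify dimers from both tubes in one job, retaining their origins. Merge them only if both origins mix across classes, which supports their being the same complex.
7. Refine under a soft mask around one ribosome or subunit, because motion between partners blurs a whole-dimer map.

This precaution rests on one protocol in Lactococcus lactis, and the moment of pairing is unknown, so measure each batch. To follow up, run dialyzed 70S material through another gradient and immunoblot for HPF. A new 100S peak means the pairs predate freezing. Do not apply this expectation to E. coli stocks, which dimerize through ribosome modulation factor and short HPF.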